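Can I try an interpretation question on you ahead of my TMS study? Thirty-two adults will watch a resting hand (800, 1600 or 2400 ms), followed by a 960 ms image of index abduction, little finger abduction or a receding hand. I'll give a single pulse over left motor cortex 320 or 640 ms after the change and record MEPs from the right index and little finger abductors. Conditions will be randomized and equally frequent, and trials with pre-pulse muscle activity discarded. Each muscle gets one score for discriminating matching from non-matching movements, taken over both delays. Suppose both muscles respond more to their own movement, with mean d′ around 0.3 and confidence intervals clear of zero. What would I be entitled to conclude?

Let me start with the pattern. Each muscle prefers its own movement, so the same image favours one muscle over the other. General arousal wouldn't do that. Random order and the variable resting period limit anticipation, and discarding trials with pre-pulse activity deals with overt imitation.

I do wonder about pooling 320 and 640 ms, because facilitation could build or fade between them. Could that create your result? The delays are balanced across movements, so an overall amplitude difference between early and late pulses falls equally on matching and non-matching trials. It would add variance and shrink d′ a little. If the selective response existed at only one delay, pooling would dilute it too. Neither would manufacture a matching advantage. Pooling would be a worry if you had found nothing or wanted to describe the time course, but you have a positive effect and a question about the average.

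As for size, 0.3 means the matching and non-matching distributions sit about a third of a standard deviation apart. That is a lot of overlap on single trials, but the intervals show a reliable group effect.

So you can conclude that watching a finger movement produces a modest, muscle-specific increase in corticospinal excitability relative to watching the other finger move, averaged over those two delays. That is the expected signature of motor mirroring, and you have it in both muscles.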